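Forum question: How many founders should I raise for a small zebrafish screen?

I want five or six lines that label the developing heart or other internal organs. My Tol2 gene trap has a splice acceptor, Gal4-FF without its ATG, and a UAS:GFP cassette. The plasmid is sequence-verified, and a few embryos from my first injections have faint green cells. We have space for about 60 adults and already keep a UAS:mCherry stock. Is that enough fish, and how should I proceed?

Best answer: Before you fill those tanks, build the same vector with Gal4-VP16 and make that your default. With Gal4-FF, 60 founders could give you no lines at all.

Without an ATG, your Gal4 exists only as a fusion to the trapped protein, made at that gene's natural level. An attenuated activator probably cannot lift the reporter into view under those conditions, so extra founders may not help. Gal4-FF works well with its own start codon, but that is a different situation. The toxicity it was designed to avoid comes with overexpressed Gal4-VP16, and has not been evident even in bright fusion traps.

The evidence comes from a single backbone, so check yours as you go.

1. Inject about 25 pg of each plasmid, with and without 25 pg of transposase mRNA.
2. Image all groups at three days with identical settings. Embryos without transposase should be dark. With it, nearly all should have green cells, and 20–30% should show bright or widespread expression. If Gal4-FF is visibly dimmer, do not raise it.
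3. Raise the brightest 20–30% from the vector that passes. With Gal4-VP16, budget about seven screened founders per line, or eight to nine lines from your 60, across all tissues. Revise that estimate after your first crosses.
4. Cross founders directly to UAS:mCherry. Gene traps turn on both colors, whereas enhancer traps give only green and may be 40% or more of your candidates.
5. Map insertions by inverse PCR or 5′ RACE, and confirm an in-frame fusion linked to fluorescence.
6. Measure wild-type transcript in homozygotes, since anything from almost none to roughly a third can remain.
7. Recross fading lines to the tester, because GFP can be silenced while Gal4 still works.

Expect to miss proteins with signal peptides whichever activator you use.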